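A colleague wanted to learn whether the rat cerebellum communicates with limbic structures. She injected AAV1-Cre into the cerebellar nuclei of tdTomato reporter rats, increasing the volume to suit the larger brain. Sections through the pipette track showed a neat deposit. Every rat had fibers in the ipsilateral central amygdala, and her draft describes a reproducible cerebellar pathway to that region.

The ipsilateral central amygdala is a major target of the parabrachial nucleus, which wraps around the cerebellum's main output tract. Virus can infect those neurons despite a neat deposit, probably by traveling along that tract, the superior cerebellar peduncle. A little Cre then fills their axons with reporter. The same leak can happen in every surgery, so reproducibility does not settle the origin.

She should section forward along the peduncle and examine the entire parabrachial nucleus, including its external lateral part. Because cerebellar input can also turn these cells red, she should stain for Cre and compare them with the injection core and ventrolateral thalamus at one exposure. Nuclei resembling the core suggest direct infection.

Rats with substantial infection or robust parabrachial output labeling should be excluded, and replacements should receive smaller, more dorsal injections. The evidence for this leak is qualitative and comes from mice, so her own sections must show whether it applies. The draft should call the pathway unresolved pending independent confirmation, such as retrograde tracing from the amygdala.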